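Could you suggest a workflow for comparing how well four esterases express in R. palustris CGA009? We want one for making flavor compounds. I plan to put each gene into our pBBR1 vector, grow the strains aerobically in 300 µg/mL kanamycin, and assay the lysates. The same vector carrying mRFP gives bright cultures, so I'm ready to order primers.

Plasmid maintenance under kanamycin depends on cargo in CGA009. A vector that holds mRFP well can drop below one copy per chromosome with another gene, so a good esterase could look poorly expressed.

Use a gentamicin vector at 300 µg/mL as your starting point. Verify that the drug arrests wild type promptly and that nothing recovers after ten days on nonselective plates. Since your cargoes are untested, measure all four strains by qPCR of total DNA, calculating marker copies over chromosomal dxs copies. Fix any ratio below one before ranking the lysates.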